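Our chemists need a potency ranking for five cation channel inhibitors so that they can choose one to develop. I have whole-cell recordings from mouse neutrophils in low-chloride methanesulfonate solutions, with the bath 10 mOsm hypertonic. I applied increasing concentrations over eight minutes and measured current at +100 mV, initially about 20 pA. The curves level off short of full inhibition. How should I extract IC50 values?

Most people would normalize to the starting current and fit a Hill curve with a free plateau. However, your baseline may be climbing along with the dose. Pipette dialysis opens LRRC8A anion channels over minutes, even under mildly hypertonic conditions. They pass anions as bulky as gluconate, so you cannot assume methanesulfonate is excluded. That could distort both plateaus and rankings.

I would collect the curves again this way.

1. Use amphotericin perforated patch if your target needs nothing from the pipette, watching for spontaneous NADPH oxidase activity. Otherwise, put 100 µM NPPB in every bath solution, having first tested it against your target, ideally in perforated cells.
2. For ruptured recordings, use gluconate on both sides and keep internal ionic strength around 150 mM. Substituting sugar for salt enlarges the contaminant.
3. Run vehicle controls for all eight minutes. Finish by replacing external gluconate with chloride at constant free divalents, correcting junction potentials. An outward increase reveals unblocked anion channels.

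Once that residue is negligible, normalize to time-matched vehicle, fit the curves and rank your compounds.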